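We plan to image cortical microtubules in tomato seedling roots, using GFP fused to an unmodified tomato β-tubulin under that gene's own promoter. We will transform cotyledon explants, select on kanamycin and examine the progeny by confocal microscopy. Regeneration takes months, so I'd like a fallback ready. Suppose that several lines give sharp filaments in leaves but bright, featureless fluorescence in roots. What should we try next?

In that event, the same tagged subunit would be abundant in two organs but visibly assembled in only one. Tissues can differ in their readiness to incorporate a fusion protein, and a pattern repeated across independent insertions points towards the protein rather than its place in the genome. More transformants or a stronger promoter could then cost you months and deliver the same haze.

I would suspect poor incorporation in your roots, because it happens in Arabidopsis. There, native-promoter, wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots. Changing Thr166 to alanine gives strong root labelling without reported growth defects, probably by preventing phosphorylation of that residue. The threonine is widely conserved, but the benefit in tomato needs testing.

First, stain fixed roots with an anti-tubulin antibody. If incorporation is the problem, you should see intact arrays in cells where GFP is diffuse. Align your tubulin with Arabidopsis TUB4 and, if it has the equivalent threonine, replace that residue with alanine, leaving the promoter and tag alone. You could make this construct now.

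Aim for about ten independent lines, and compare their roots directly with those carrying the unmodified fusion. Adopt the alanine version if it gives distinct filaments that coincide with the antibody signal, and if its roots elongate like untransformed ones without extra twisting.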